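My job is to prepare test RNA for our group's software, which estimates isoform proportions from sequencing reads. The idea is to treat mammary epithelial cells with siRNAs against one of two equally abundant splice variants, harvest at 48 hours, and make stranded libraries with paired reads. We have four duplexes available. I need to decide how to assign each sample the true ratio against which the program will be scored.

A reference value here is a quotient, and the treatment is aimed only at its numerator. But related products of a living cell can't be adjusted like ingredients in a tube. Lowering one often displaces another, possibly because the cell compensates, although indirect effects of the treatment could also be responsible.

Suppose I measured the targeted variant at 0.25 of control and wrote down a ratio of 0.25. With the other variant at 1.5, the truth would be 0.17, and with it at 0.6, the truth would be 0.42. An accurate program would seem to err low on one sample and high on another, and we might tune it to reproduce my mistake.

An siRNA often raises or lowers an isoform that it doesn't match. The shift is repeatable and usually smaller than the target's, so I should still get skewed ratios, but its direction depends on the duplex and has to be measured.

I'll transfect the four separately, three independent times, with non-targeting controls and an additional control transfection for noise. From each RNA going to sequencing, I'll run qPCR for both variants and a common region. Using 2^(−ΔΔCt), I'll obtain the target level T and sibling level S, and check that the common region comes out near their average. Since the variants start equal, each sample's reference ratio will be its own measured T/S.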